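**A 40% cushion holds damaged sperm too**

In fresh stallion semen, dead and DNA-fragmented sperm float on 40% iodixanol alongside good ones. Only about one sperm in twenty-five passes through. Spinning semen through 20% onto a 40% cushion therefore leaves the DNA fragmentation index (DFI) almost unchanged.

The useful boundary is 30%, about 1.16 g/ml. Good sperm mostly have densities between those of 20% and 30% iodixanol, while dead and DNA-fragmented sperm mostly lie between 30% and 40%, so collect at the 20%/30% interface.

**Build the gradient**

Dilute 60% iodixanol stock with isotonic buffer to make 40% (2:1) and 20% (1:2) solutions. Dilute gel-free semen 1:1 with warm extender, then mix 1:1 with stock to reach 30%.

In a 15 ml tube, layer 2 ml of 40%, 2 ml of semen mixture and 2 ml of 20%, from bottom to top. Centrifuge at 1,000 × g for 20 minutes at room temperature. Remove the surface band and collect the middle one, leaving the band on the cushion undisturbed.

**What to expect**

Expect to recover just over half the sperm, cut DFI by about two-thirds, and gain 10–15 percentage points in progressive motility and normal morphology. Highly fragmented semen also reaches a DFI near 5%, but yields only about a fifth of its sperm.

With ordinary semen, a 25% top layer adds roughly ten more points of progressive motility but lowers recovery to just over a third, so consider it when few sperm are needed.

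Loading semen on top of 30% and collecting above that layer gives similar DFI and yield to the flotation recipe with a 20% top layer, but poorer progressive motility and morphology. This is not a like-for-like test of loading position, because the different diluent or missing 20% layer could be responsible.

**How far it holds**

The recipe works for portions of fresh ejaculates on OptiPrep across several breeds, including Friesians with high fragmentation. A 40% cushion remains suitable for simply catching sperm. Better laboratory measures do not guarantee more pregnancies.

Before relying on the gradient for frozen semen, whole ejaculates or other species, compare count, viability and DFI in every band with the starting sample. If separation or yield is poor in another species, first try recalibrating on single 20–60% layers, taking the lowest concentration that stops nearly all sperm as the cushion and testing lighter layers above it.

For fresh stallion semen, load at 30% between 40% and 20% layers, and collect the 20%/30% interface.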